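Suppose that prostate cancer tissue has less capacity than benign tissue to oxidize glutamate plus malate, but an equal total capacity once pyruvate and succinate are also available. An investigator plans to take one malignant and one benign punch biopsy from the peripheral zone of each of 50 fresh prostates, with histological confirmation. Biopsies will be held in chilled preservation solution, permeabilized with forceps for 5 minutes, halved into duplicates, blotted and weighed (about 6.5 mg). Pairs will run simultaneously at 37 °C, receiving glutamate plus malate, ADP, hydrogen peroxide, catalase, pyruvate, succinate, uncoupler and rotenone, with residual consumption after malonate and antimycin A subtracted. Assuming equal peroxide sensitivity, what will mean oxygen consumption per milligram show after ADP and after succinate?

Let's follow a mitochondrion through the experiment. It loses its blood supply during surgery, then cools in preservation solution, where its energy demand falls. Its counterpart in the paired biopsy shares that history. Forceps open the surrounding cells, native substrates and ADP wash out, and it rewarms with glutamate and malate. When ADP arrives, it respires as fast as that pathway permits. It has not yet met peroxide, so the malignant deficit should be visible.

Could it be short of oxygen inside a 6.5 mg piece? At a rough 5 to 10 pmol per second per milligram, oxygen from air-saturated medium penetrates about 0.2 to 0.3 mm. An intact lump would have a starved core, but teasing opens it into thin, stirred strands. Diffusion might trim the highest rates, though it would have to dominate both samples to erase their difference. A typical 2 ml chamber holds roughly 400 nmol of oxygen against consumption of 2 to 4 nmol per minute, so we have time, and can reoxygenate if needed.

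Next our mitochondrion meets peroxide, which can damage matrix enzymes. Catalase ends the exposure without repairing that damage, so we are no longer measuring pristine capacity. To separate the groups, however, the injury would have to cost one tissue more than the other, and we have assumed equal sensitivity. Pyruvate then supplies another source of NADH, and succinate feeds complex II, allowing the malignant tissue to use its compensating capacity. The uncoupler and inhibitors come after both readings.

We therefore expect mean oxygen consumption per milligram to be lower in malignant than benign tissue after ADP, and approximately equal after succinate. The malignant samples will show the larger combined increment from pyruvate and succinate, although the shared final rate may be below what tissue unexposed to peroxide would reach.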